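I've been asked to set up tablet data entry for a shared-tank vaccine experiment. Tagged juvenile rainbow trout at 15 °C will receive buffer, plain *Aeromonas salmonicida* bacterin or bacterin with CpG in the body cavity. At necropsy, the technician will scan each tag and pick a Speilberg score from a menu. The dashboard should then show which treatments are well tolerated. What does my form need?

Speilberg scores mainly measure adhesions. Around week three, these trout commonly have pigment spots after plain bacterin, and most have fluid-distended abdomens when CpG is included, yet both groups score low. My single menu would lose those reactions.

I'll keep it for adhesions, add separate pigment and adhesion grades from 0 (none) to 3 (extensive), and give distension and fluid their own fields. Since distension is gone by week ten, I'll require entries from weeks three and ten, compared with controls, before the dashboard displays any tolerability verdict.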